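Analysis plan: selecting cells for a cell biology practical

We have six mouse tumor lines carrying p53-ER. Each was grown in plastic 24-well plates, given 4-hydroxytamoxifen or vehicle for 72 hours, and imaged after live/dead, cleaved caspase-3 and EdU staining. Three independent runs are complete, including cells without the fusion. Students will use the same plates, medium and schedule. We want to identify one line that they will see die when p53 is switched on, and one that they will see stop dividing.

We will classify the lines from the existing images. For each well, we will calculate dead / (live + dead), the caspase-positive fraction or the EdU-positive fraction, as appropriate. Each treated value will be compared with vehicle from the same run, and fusion-free cells will show whether the drug is toxic by itself.

The line with the most consistent rise in both death measures will illustrate apoptosis. A line whose EdU labeling reliably falls without either rise will illustrate arrest. If none meets a definition, that demonstration will be dropped.

An arrest-only result on plastic can be misleading when it is used to predict a tumor's response, because p53-driven death may emerge only in 3D matrix. Here the outcome being predicted is what students will see in identical plates, so the monolayer data answer the question and no gels are needed.

The handout will state the culture conditions. Evidence for the format effect is inconsistent across laboratories, and anyone extending these labels to tumors should first compare 2D and 3D cultures.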